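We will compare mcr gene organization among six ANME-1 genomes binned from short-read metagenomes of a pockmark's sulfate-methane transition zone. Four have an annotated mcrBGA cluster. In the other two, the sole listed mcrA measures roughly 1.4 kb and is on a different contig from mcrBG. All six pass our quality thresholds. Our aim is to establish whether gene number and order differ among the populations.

We will score loci from nucleotide evidence, because annotation can retain a truncated second mcrA while omitting an operon copy cut by a contig end.

For both unusual bins, the primary analysis will be a six-frame comparison of the unannotated sequence downstream of mcrG with full-length ANME-1 McrA, supplemented by nucleotide alignment. We will also measure the short gene's distance from its contig ends and screen its neighbors for XerC/XerD-type integrases. Reference alignment will show whether the sequences cover the same positions or complement each other. Junction reads, graph connections, coverage and contig taxonomy will serve as checks.

An integrase-flanked gene together with a terminal fragment will be scored as a truncated copy plus a probable mcrBGA operon. Complementary pieces at contig edges will be scored as possibly one split gene. Bins with too little sequence after mcrG will remain unresolved.

Because support for the two-copy arrangement is limited to binned genomes, we will seek long-read or PCR confirmation before claiming that populations differ.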